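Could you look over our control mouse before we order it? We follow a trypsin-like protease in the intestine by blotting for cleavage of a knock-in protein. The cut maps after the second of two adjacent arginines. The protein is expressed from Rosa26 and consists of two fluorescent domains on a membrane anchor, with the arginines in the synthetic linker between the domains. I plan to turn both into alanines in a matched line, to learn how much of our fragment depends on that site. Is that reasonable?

Yes, replace both. A double substitution becomes a worry when the site belongs to a native protein that the animal needs. There, removing the neighboring basic residue may buy little resistance while producing something close to a null, even when expression and localization look normal. One would then begin with glutamine at the mapped arginine alone and compare the animals with substrate and protease knockouts.

Your arginines lie in an artificial linker in an added reporter. The mouse does not depend on that protein or on its cleavage, and all its natural substrates remain unedited. There is no loss of function to be confused with disease, and you want the site as thoroughly inactive as possible.

Make the double alanine line with the same promoter, anchor and linker length as the original. Confirm that the two reporters reach similar levels in the same cells. Then collect intestine from both lines into protease inhibitors, run the extracts on one blot, and compare their ratios of cleaved to intact reporter. The difference estimates cleavage that depends on the site. Any fragment left in the control reflects cutting elsewhere or breakdown during handling.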